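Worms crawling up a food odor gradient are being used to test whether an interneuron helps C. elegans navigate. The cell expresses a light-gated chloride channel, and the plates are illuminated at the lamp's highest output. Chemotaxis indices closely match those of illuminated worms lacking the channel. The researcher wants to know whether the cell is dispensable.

Every plate received the same irradiance. At irradiance I, controls score B + L(I), the baseline plus light's own effect. Channel-bearing worms score B + L(I) + E(I). Subtraction therefore isolates E only at the irradiance tested. Because channels and circuits respond nonlinearly, E(maximum) can be zero while E(dim) is substantial, however many worms are counted.

It follows that you must measure E at several levels, such as 1, 5, 20 and 100 percent, each with its own controls. Call the cell dispensable only if all effects are negligible and silencing is confirmed.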